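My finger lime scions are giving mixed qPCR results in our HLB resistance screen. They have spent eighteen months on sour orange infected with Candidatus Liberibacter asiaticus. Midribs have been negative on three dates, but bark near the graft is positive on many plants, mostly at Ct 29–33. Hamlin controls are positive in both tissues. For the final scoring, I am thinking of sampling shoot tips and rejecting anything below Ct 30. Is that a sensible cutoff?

No stem cutoff will do that job. The infected rootstock probably keeps delivering bacteria into the scion's phloem, and qPCR also detects dead ones. The signal can reach the tip and occasionally rival your Hamlin values, even when that budwood infects nothing. Your rule could throw away resistant material.

Confirm that each rootstock is infected, and continue testing midribs and young flush through two years. Begin with Ct up to 34 as positive and 34–36 as suspect.

Now graft two 3–5 cm apical pieces per plant onto healthy sweet orange, saving part of each for qPCR. Tip-prune the recipients at three months and test their leaves at 12 and 24 months. Failed grafts count as missing. As your last step, cut each scion to 5 cm above the union and test the new leaves after 30 days. Treat Hamlin identically.

Reject genotypes for reproducible leaf infection or Hamlin-like transmission. If only stems are positive and the controls worked, report "apparently resistant, with bacterial DNA in stems." Keep monitoring, because this neither excludes low-level infection nor establishes field resistance.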